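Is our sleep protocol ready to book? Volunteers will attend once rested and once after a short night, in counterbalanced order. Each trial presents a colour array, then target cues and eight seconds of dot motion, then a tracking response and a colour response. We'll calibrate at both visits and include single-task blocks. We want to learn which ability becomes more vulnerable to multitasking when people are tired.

Before booking, notice that you want to rank two abilities while giving them different positions in the trial. One begins first and finishes last, and the other occupies the middle. Whenever competitors are scheduled so unevenly, the apparent weaker one may simply be the one that people let slip.

For these tasks, the loser is typically colour memory, even in rested observers, probably because they devote themselves to the moving dots. If tiredness increases competition, the extra loss could land on the colours too, although that is only a suspicion. You would then declare memory fragile and tracking resilient, when the schedule might explain the contrast.

So it isn't ready. Running tracking within the retention period can mask its cost, and neither calibration nor taking its response first prevents this. Rebuild the trial so that colours and ringed targets share a single opening display of roughly 1.2 seconds. Keep the discs visible but white throughout the motion. Finish by restoring the colours and ringing a test dot in the same frame, and then ask about just one, unpredictably. Keep those displays for the single-task blocks, and at each visit calculate each task's cost as logit single-task accuracy minus logit dual-task accuracy.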